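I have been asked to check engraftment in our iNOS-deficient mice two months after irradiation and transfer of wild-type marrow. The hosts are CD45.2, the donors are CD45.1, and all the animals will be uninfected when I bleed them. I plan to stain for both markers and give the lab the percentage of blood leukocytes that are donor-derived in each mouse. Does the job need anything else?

Cell counts in an inflamed lymph node reflect recruitment as well as division. That matters after viral infection, when irradiated iNOS-deficient hosts with wild-type marrow fail to trap lymphocytes and have low day 4 specific CD8 counts, although intact knockouts have high ones. For that readout I would check swelling against uninfected controls and compare with intact knockouts.

My samples, though, are blood from uninfected mice, and their donor fraction doesn't depend on trapping in an inflamed node. I'll divide donor events by donor plus host events, multiply by 100 and report that.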